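How many things does one deletion remove?

Clipping the final residue from a binding site for the protein 14-3-3 weakens binding moderately. It also reduces the phosphorylation on which binding depends, so in cells the affinity appears to be destroyed altogether.

Cutting out noncoding DNA can also remove the signals that end transcripts. Overlong RNAs then enter adjacent genes, possibly shifting their expression and mimicking lost regulation. Both experiments charge a side effect to the intended target.

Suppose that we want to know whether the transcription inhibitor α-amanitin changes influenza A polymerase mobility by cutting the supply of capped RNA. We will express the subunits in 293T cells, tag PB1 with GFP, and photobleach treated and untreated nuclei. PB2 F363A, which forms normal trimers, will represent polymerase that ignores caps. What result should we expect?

Again, one altered molecule is presumed normal in every other way.

| Change | Intended loss | Additional loss |
|---|---|---|
| Clipped site | Affinity | Phosphorylation |
| DNA deletion | Locus function | Transcript ends |
| F363A | Cap binding | Most RNA polymerase II (Pol II) association |

Expect untreated F363A to move about fourfold faster than wild type, probably partly through its additional loss. Expect the drug to speed wild type more modestly. The mutant might gain nothing further, apparently confirming that the drug acts through caps. But α-amanitin also depletes Pol II, which this mutant has largely let go already, so the comparison cannot separate the explanations.

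Select a control that keeps its host partner. Purify complexes through PB1 and compare endogenous serine-5-phosphorylated Pol II per complex. F404A preserves this association and has normal mobility, but findings on its cap-dependent activity conflict. Confirm that your own construct has lost both cap binding and cap-dependent transcription before interpreting any resemblance to wild type.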